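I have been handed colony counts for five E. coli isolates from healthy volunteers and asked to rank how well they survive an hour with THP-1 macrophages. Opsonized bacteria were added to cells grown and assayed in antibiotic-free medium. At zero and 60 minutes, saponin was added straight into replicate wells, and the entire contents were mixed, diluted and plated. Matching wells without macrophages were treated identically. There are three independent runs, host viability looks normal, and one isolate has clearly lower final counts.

Before I call that killing, could live bacteria have dropped out of the count? That happens when cultures sit in gentamicin and only the cell lysate is plated. An isolate that exits macrophages then dies in the drug and appears cleared, however healthy the bulk viability looks. In that design I would allow about two hours without antibiotic and plate supernatant and lysate separately. I would also check for division by timed plating, which catches growth that optical density misses, and shorten the period if needed.

These wells never contained antibiotic, though, and nothing was poured off. A bacterium that left a macrophage stayed alive and was sampled with everything else. Exit cannot explain a low count, so the ordinary analysis will do.

1. I will convert colonies to colony-forming units per well, using countable plates and the recorded dilutions and volumes.
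2. I will check that the time-zero counts are comparable, since very different numbers of bacteria per macrophage would make the comparison unfair.
3. For each isolate and run, I will divide the 60-minute count by the time-zero count, both with and without macrophages.
4. I will divide the ratio with macrophages by the ratio without them and multiply by 100. This gives percent survival, allowing for each isolate's own growth or death in the medium.
5. I will summarize the three runs on a log scale, show each run's value, and rank the isolates. I will not insist on an order where the differences are smaller than the scatter between runs.

If the low isolate is still lowest after that, I will report it as the poorest survivor of an hour with these macrophages. The figure reflects uptake and killing together, which suits the question I was asked. No extra wells are needed, and I can start on the spreadsheet now.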